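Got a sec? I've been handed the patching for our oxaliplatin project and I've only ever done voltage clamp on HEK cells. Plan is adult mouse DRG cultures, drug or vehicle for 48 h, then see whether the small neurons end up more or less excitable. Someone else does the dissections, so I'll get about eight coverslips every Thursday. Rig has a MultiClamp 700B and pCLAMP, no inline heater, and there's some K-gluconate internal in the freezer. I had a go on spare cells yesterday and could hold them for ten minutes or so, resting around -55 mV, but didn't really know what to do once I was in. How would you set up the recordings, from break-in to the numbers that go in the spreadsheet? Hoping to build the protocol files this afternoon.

I'd use current clamp, with rheobase to both ramps and steps as the primary outcomes and spike count as the second. A step can outrun sodium channel inactivation, so it may miss changes that a slow ramp reveals. Your internal and room temperature are fine, and ten minutes is enough. Pick cells under about 25 µm and use 2 to 4 megohm pipettes.

Break in at -60 mV, note capacitance and access resistance, then switch to I=0. Wait two minutes and record 30 seconds gap-free for resting potential and spontaneous firing. In IC, set bridge balance and pipette capacitance neutralization, then inject enough current to sit at -60 mV so cells are comparable. Testing from rest is better if you want any drug-induced depolarization included, but choose one approach throughout.

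Build four episodic files, sampling at 50 kHz and filtering at 10 kHz. For input resistance, use 500 ms steps from -50 to 0 pA in 10 pA increments. For ramp rheobase, use one-second ramps, raising the peak until the cell fires or you reach 1 nA. To save time, try 100 pA increments, then refine by 10 pA. For step rheobase, use one-second steps from 0 to 300 pA in 10 pA increments, one every five seconds, continuing in 50 pA increments if nothing fires. Once it fires, finish with steps at one, two, three and four times step rheobase, since firing may differ only at the top.

Give each cell a row with mouse, coverslip, treatment, diameter, capacitance, access, resting potential, spontaneous firing, holding current, input resistance, both rheobases, spikes per step and ramp spike count. From the first step spike, take threshold, overshoot and half-width in Clampfit. Set exclusions now, such as access above 15 megohms or no overshoot to steps, but go easy on resting potential cutoffs, since depolarization could be your effect. Keep cells that fire only to steps, entering ramp rheobase as above 1 nA, and compare their proportion between groups. Note whether you correct the junction potential, roughly 15 mV.

Split each prep into four drug and four vehicle coverslips, have someone code them, and alternate groups, using each for under an hour. Aim initially for five or six cells per group from each of five or six mice, and account for mouse in the analysis. Make oxaliplatin stock in water, avoiding DMSO and saline. Also, dosing Thursday means patching Saturday.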